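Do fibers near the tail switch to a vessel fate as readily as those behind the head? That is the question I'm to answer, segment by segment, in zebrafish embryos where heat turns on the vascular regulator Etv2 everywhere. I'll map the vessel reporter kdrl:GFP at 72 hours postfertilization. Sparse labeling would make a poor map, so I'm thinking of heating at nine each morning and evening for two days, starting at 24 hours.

Green fibers do not keep accumulating with each induction in this line. One or two shocks leave them visible at 72 hours, while four spaced 12 hours apart leave none. My morning and evening routine is exactly that four-shock schedule, so it would give me a blank map from head to tail. It would also weaken the reporter in the native vessels I want as landmarks and cause swelling around the heart, which heating alone doesn't do.

I can't say whether repeated Etv2 suppresses vessel identity or just injures the cells, and my choice is the same either way. Continuous ETV2 over several days does make early vessel cells in some human cultures, but the muscle in these embryos stops being responsive after about 30 hours anyway.

I should expect patchy conversion and fill out the map with more embryos. I'll stage them closely, give a single half hour at 38.5°C at 24 hours, move them back to 28.5°C, and record the green cells outside native vessels in each segment at 72.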